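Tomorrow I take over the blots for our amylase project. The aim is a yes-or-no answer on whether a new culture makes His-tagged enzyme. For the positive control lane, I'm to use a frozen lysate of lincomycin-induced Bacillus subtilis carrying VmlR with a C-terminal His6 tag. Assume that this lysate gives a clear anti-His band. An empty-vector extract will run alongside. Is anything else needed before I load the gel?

The name VmlR-His6 makes me pause, because that tag has a cost. It lowers lincomycin resistance about fourfold and retapamulin resistance about eightfold, while leaving tiamulin resistance intact. If I were using the strain to learn how cells respond to those drugs, I would compare its minimum inhibitory concentrations with those of the parent and knockout for each one, then check transcript induction wherever it fell between them.

Here, though, the lysate only has to show that transfer, antibody and detection are working. It contains a His-tagged protein that gives a clear band, which is all that job requires. Nothing I conclude about amylase depends on how resistant the source cells were, or on whether they made the native amount of VmlR. Susceptibility tests could not change my reading of any lane.

I'll load the marker, control lysate, empty-vector extract and sample as usual. If the control appears, and the sample has a band of the expected size that the empty-vector lane lacks, I'll report that the enzyme is being made.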